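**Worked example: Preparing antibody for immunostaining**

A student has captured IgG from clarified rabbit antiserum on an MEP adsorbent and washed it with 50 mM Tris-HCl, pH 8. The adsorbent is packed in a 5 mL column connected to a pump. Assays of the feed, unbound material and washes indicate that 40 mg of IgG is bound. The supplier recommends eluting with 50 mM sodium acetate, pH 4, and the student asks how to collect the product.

Pump the recommended 50 mM acetate, pH 4, through the bed at the supplier's flow rate. Collect fractions until the absorbance peak at 280 nm has passed and the effluent has reached pH 4. Neutralize the fractions promptly with Tris, examine them by SDS-PAGE, and pool those rich in IgG.

This same buffer can perform poorly when MEP particles are eluted as a concentrated suspension, around 20 mg/mL or more, in one fixed portion of liquid. Most antibody may then stay adsorbed, and 0.5 M acetate can help more than a lower pH. Reports on that effect are inconsistent, so anyone working in batch should test it on small samples.

Here, however, the adsorbent is in a column. Fresh eluent continually acidifies the bed and carries released antibody away, so the limitation of a single portion does not apply. Stronger acetate would risk extra contamination for no evident need.

Finish with the usual mass balance, dividing the pooled IgG, measured by a specific assay, by the 40 mg bound.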